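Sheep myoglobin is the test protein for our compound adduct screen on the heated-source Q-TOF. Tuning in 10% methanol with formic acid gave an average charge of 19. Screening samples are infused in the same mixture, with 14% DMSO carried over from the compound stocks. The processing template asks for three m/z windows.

1. Start near 16+ to 17+, which is 0.85–0.9 times the tuning average. This much DMSO can strip two or three charges from already unfolded protein, so assuming supercharging could send you the wrong way.
2. Record a complete control envelope at 14% DMSO under screening conditions. Other labs see varying effects, so verify the shift yourself.
3. Keep the three consecutive states with the highest combined intensity, because they capture the most signal.
4. Set each window at M/z + 1.007, using the heme-free average mass, since acid releases the heme.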